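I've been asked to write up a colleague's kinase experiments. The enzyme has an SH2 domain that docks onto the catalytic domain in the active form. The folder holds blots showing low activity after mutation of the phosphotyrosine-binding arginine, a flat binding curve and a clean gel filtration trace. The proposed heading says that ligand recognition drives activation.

That heading assumes the mutation changed only binding. Could it also have nudged the docking surface? Gel filtration would miss that, and the blots would look identical.

I'll request ¹H-¹⁵N HSQC spectra of the unliganded wild-type and mutant domains under matching conditions, compare them peak by peak, and see where the differences fall in the active structure. If they cluster solely around the pocket, I can defend the heading. If they touch the docking surface, both explanations remain open, and I'll write that activity depends on an intact pocket.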